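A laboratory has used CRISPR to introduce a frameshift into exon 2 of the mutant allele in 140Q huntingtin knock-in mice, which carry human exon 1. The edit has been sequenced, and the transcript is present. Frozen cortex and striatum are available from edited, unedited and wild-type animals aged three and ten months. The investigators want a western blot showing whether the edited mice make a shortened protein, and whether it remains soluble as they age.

Probe with mEM48, starting at 1:50 and titrating against positive and wild-type lysates. It detects both the soluble fragment and aggregates. The anti-polyglutamine antibody 1C2 seems the natural choice, but can miss this fragment at endogenous levels despite its long repeat.

Sonicate tissue in RIPA buffer with protease inhibitors and separate whole lysate on a 4-12% Tris-glycine gel. Transfer to nitrocellulose, since PVDF can lose the fragment. Include the stacking region, where aggregate signal builds with age, first in striatum.

Expect soluble protein near 50 kDa, best seen in the young animals. On Tris-acetate it can run near 100 kDa, so locate it with a repeat-matched exon 1 transgenic lysate. The band must be absent from wild type, because mouse IgG heavy chain also runs at 50 kDa. Edited mice should retain it while losing full-length mutant protein. Considerably longer alleles give the same band, so only sequencing establishes the truncation site.

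Results vary between laboratories. Check the antibody and membrane choices on duplicate lanes of your own knock-in lysate.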